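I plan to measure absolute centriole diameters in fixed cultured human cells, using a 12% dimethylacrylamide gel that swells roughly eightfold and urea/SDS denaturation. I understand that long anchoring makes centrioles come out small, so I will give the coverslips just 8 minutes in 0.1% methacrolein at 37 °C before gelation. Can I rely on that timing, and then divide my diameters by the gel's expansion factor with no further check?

Yes, that is the right timing. In the human cells where this behavior is known, centrioles in your gel expand most after 7–10 minutes of methacrolein. They come out about 15% smaller than that at 20 minutes and a third smaller at 3 hours.

Timing alone will not give you absolute diameters, though. With urea/SDS, even the best anchoring leaves centrioles about 12% undersized. Changing the denaturation closes that gap, so work as follows.

1. Anchor in 0.1% (v/v) methacrolein at 37 °C for 8 minutes, using a timer. Do not rush it, because 3 minutes costs you over a tenth of the diameter.
2. Keep this step separate from gelation. Methacrolein in the gel solution permits full expansion, but makes tubulin staining visibly less continuous.
3. Cast your 12% gel, then denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8. Time this too, since 6 hours leaves centrioles about 12% too large.
4. Stain for acetylated tubulin and expand. Calculate each gel's factor as its final width divided by its original width.
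5. Measure the distal ring in about 20 end-on centrioles from untreated cells, and divide by that factor. You should get close to 193 nm, the diameter by fourfold ultrastructure expansion microscopy.
6. If you do not, check both the denaturation and the gel recipe.

Short anchoring with this buffer does give near-native centrioles in the 12% gel. That has not been shown for every human line, however, and the width of the gel cannot tell you whether the centrioles inside kept pace with it. Keep your 8 minutes, switch to the pH 6.8 buffer, and measure those 20 rings before converting the rest of your data.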